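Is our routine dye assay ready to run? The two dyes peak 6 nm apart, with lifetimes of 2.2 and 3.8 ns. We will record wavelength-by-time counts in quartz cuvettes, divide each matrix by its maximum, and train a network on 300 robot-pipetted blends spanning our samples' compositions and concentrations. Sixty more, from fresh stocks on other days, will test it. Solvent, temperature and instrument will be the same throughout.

I first look for anything that training and testing share but the samples lack, because a test can then pass while the assay fails. With overlapping dyes, that is often the assumption that a mixture equals its summed pure references. A network trained on such sums probably leans on fine spectral differences that real mixtures distort, and testing on more sums hides the bias. Equalizing each channel's peak and discarding dim channels addresses that problem.

Your training examples, however, are physical blends. Whatever mixing does to the spectra is already in them, and your test set can expose real errors. Go ahead with whole-matrix scaling as planned. Keep the sixty blends out of training, and quote their error as the assay's accuracy over that range.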